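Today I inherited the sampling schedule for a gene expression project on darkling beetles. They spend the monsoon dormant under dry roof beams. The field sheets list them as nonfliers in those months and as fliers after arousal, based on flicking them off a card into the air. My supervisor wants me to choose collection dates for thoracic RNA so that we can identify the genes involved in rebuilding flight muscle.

Before choosing dates, I need to know that anything gets rebuilt. Our only evidence is a failure to fly when tossed, and dormant darkling beetles can fail that test with their flight ability intact. If ours are simply unresponsive, I would be sequencing the general changes of arousal and calling them muscle regrowth.

I need a test that gives them a reason to take off. A lamp or food may mean nothing to them now. They went under the roof to stay dry, though, so escape from wetness is promising, provided that I close the route on foot.

First, I will set an earthen tile in a plastic tray and add water until half the tile is submerged. The top must be wet and exposed, with water all round and no contact with the sides.

Second, I will try it on dormant animals, tossing a separate batch for comparison. The approach rests on qualitative evidence from one tropical species, so I need to see how ours behave. I will time the takeoffs and choose a limit comfortably longer than the slowest.

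Third, every month until after arousal, I will put about 20 randomly chosen adults on the tile, using the same limit, water level and hour. I will record how many fly out of the total, how many stay and how many enter the water. For individual labels I will run them singly, because one takeoff may prompt others.

Then I can decide about the RNA. If they fly throughout dormancy, the premise of complete loss and rebuilding is wrong, and we should reframe the project before paying for sequencing. Takeoff would still leave their endurance unknown. If none fly, I will check the tray with active adults and try another escape stimulus. Some diapausing beetles really do lose their flight muscles, but I will label no sample as degenerated without dissections to support it.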